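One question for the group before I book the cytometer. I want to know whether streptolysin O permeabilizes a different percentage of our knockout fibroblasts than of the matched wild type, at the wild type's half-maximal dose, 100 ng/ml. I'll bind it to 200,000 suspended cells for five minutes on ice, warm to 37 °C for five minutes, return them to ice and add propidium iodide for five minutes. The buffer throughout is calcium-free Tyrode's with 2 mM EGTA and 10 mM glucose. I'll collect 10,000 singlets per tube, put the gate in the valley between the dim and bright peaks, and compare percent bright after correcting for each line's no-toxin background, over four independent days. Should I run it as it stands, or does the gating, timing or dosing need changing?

The calcium-free buffer catches my eye first, because cells need calcium entry to repair streptolysin O damage efficiently. But I'm asking how many cells become permeabilized, so suppressing repair helps me: cells should still be open when the propidium iodide arrives. Binding depends on cholesterol and pore formation doesn't need calcium. I wouldn't see a difference in calcium-dependent repair, but that is a separate question.

Binding on ice and then warming synchronizes pore formation, and five minutes is ample for a small dye to cross such large pores. The wild type's half-maximal dose leaves room for a shift in either direction. Toxin activity can drift between days, but each day contains both lines. A full titration would tell me how far sensitivity has shifted, which is more than I've asked. Could EGTA or detachment harm one line more? The exposure is short, and each line's no-toxin tube measures that background. A valley gate is also sound when the peaks separate, since modest brightness differences won't move many cells across it.

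What I haven't measured is whether the singlets I collect represent the cells I started with. Permeabilized cells can lose forward scatter, and if one line's damaged cells dropped into the debris, I would still collect 10,000 clean events and mistake that line for resistant. A brief, half-maximal exposure gives me little reason to expect extensive disintegration, so this doesn't warrant a redesign. The tubes I already have can reveal it, because toxin should turn cells bright without making them disappear.

I'm fairly confident the design answers my question, and I'll run it with the gating, timing and dose unchanged. On the first day, I'll just compare singlets recovered per microlitre in each line's toxin and no-toxin tubes, to confirm that the percentages aren't hiding selective cell loss.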